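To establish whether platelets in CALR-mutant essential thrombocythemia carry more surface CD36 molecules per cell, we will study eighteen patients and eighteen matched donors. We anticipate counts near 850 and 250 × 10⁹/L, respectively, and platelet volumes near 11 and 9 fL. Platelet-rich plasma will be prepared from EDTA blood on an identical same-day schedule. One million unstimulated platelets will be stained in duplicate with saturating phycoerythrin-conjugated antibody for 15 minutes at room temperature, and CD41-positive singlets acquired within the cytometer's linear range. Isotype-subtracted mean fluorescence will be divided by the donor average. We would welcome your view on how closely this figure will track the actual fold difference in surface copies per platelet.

We can write the signal from one platelet as accessible CD36 copies, times antibodies bound per copy, times brightness per antibody, plus background. With saturation, one conjugate and linear detection, subtracting background and dividing by the donor mean leaves the ratio of copies. The different blood counts drop out because we stain a fixed number of platelets and read them individually.

Does size upset this? A volume ratio of 11 to 9 gives roughly 14% more surface for similarly shaped cells, so patients could read about 1.14 at unchanged CD36 density. But those would be real extra molecules, and copies per cell is what we asked for. The extra autofluorescence of larger cells is mostly removed by the isotype subtraction, and any remainder should be small beside phycoerythrin staining of such an abundant protein.

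Next we consider whether preparation changes what we sample. Centrifugation can lose some of the largest platelets, perhaps more in patients, and time in EDTA can alter shape and expose a little internal CD36. To matter, these effects must be both substantial and unequal between groups. As a rough example, losing a tenth of the patient platelets, each carrying 50% more CD36 than average, would lower their mean by only about 6%, even with no loss in donors. With a gentle spin, unstimulated cells and identical timing, we would expect less distortion than that.

We should therefore expect the normalised fluorescence to track the true fold difference in mean surface copies per platelet closely, within roughly 10% as a working estimate. A value of 1.5 means about 50% more surface CD36 per platelet. We would need calibration beads only for absolute numbers, and a size correction only to claim a higher density per unit of membrane.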